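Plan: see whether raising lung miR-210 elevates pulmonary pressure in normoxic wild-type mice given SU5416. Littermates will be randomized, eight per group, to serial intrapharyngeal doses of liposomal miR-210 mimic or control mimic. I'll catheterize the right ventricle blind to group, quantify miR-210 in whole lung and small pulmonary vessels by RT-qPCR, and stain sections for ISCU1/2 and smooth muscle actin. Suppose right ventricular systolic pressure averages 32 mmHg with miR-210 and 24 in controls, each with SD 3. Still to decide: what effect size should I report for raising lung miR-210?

I'll follow the mimic from the pharynx. Some is swallowed and largely degraded, some is cleared by mucus or macrophages, and some reaches the vessel walls. Could enough escape to the heart or elsewhere to explain the pressure? That would take a substantial rise in cardiac output or left-sided filling pressure from a small, diluted fraction of the dose. I think that unlikely, and reduced vascular ISCU1/2 with increased muscularization would support local action.

Within the lung, much of the mimic stays in endosomes, while only part loads into Argonaute. Extraction pools both, so RT-qPCR can greatly overstate active miR-210. That would distort a pressure-per-fold-increase figure, but it never enters the randomized pressure comparison. Both groups also receive liposomes, RNA and SU5416.

That leaves me with 32 minus 24, and a standard error of 3 × √(2/8), or 1.5 mmHg, on 14 degrees of freedom.

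I would report that airway-delivered miR-210 mimic raised right ventricular systolic pressure by 8 mmHg (95% CI about 4.8 to 11.2) over control mimic in normoxic, SU5416-treated mice. That is a 33% increase, with Cohen's d about 2.7.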